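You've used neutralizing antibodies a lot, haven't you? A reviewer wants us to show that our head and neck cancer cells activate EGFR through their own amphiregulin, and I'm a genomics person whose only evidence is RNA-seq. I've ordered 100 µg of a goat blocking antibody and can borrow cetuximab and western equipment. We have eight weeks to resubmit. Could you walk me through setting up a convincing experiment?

I haven't worked at a bench, but I'd test whether blocking amphiregulin lowers basal phospho-EGFR.

1. Confirm secretion by ELISA in two lines, with and without 10% serum. Starvation lowers ligand production in some cells but not others, so check yours, and keep serum in step 2 if amphiregulin falls.
2. Wash subconfluent cells in 12-well plates, then add 0.5 mL serum-free medium containing anti-amphiregulin, normal goat IgG or cetuximab, each at 10 µg/mL, overnight. Three repeats in both lines use 30 µg.
3. Without refeeding, lyse on ice with phosphatase inhibitors. Blot for pY1068 EGFR, phospho-ERK and their totals.
4. Check that the antibody blocks a ten-minute pulse of recombinant amphiregulin (50 ng/mL, preincubated together for an hour).
5. Confirm with two AREG siRNAs and recombinant rescue. Order these now.

Suppression approaching cetuximab's makes your case. If only cetuximab works despite confirmed neutralization, check your RNA-seq for TGFA, HBEGF and EREG.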